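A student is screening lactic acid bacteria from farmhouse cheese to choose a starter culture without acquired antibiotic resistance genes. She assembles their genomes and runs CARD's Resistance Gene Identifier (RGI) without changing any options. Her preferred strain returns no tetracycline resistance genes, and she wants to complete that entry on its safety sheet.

**1. How is her output produced, and what can it omit?**

RGI scores predicted proteins against references and normally shows only Perfect matches and Strict hits, which pass a gene-specific bitscore cutoff. A few substitutions can push a real gene into the hidden Loose category. Even a full-length floR at 99% identity can land there in *Flavobacterium psychrophilum*, so her blank result cannot establish absence.

**2. What should she do before filling in the sheet?**

She should repeat the run with `--include_loose`, then shortlist protein homolog hits from any category with at least 80% identity, 80–120% of reference length, and most of the reference aligned. She should also run ResFinder, allowing imperfect matches. Intact genes found by both count as present, and direct alignment decides disagreements.

**3. How confident can she be if nothing qualifies?**

The thresholds are unvalidated, and the miss rate in her species is unknown. She should examine borderline hits, check tetracycline susceptibility, and enter "not detected" alongside her versions and thresholds.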